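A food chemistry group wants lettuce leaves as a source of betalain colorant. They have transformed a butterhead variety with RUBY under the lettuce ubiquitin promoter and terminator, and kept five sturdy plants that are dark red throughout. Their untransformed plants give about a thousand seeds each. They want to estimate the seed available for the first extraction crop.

Start from how a seed forms. Each floret has one ovule, so

seeds ≈ florets × fraction with a working ovule × fraction of those fertilized.

Ordinary lettuce fertilizes itself efficiently, which suggests 5 × 1,000 = 5,000 seeds. However, uniformly deep red plants with this cassette appear largely male sterile, even when they are sturdy and their pollen is yellow. The last factor collapses, leaving roughly 0–50 selfed seeds each. The forecast becomes 5 × (0 to 50) = 0 to 250, with some lines giving nothing.

The ovules can still make seed, so the factor to repair is fertilization. Sow wild type in batches to keep pollen available. Wipe it onto the red plants' stigmas from the first flower, tag those heads, and collect them about two weeks later. Leave the others to self. Even then, expect tens of seeds per line, with half the crossed seed carrying any single insertion.

The weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator generally preserves seed set, but sacrifices pigment. These expectations rest on few plants, so count filled seed before scheduling extractions.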